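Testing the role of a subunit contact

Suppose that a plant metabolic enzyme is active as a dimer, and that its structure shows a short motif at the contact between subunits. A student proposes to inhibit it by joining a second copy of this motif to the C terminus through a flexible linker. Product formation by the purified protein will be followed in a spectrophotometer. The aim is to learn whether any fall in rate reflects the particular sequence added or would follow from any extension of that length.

The answer rests on the control tail. An obvious candidate is the motif with a substitution known to break the dimer. However, what a substitution does within the folded protein need not predict what it does in a tethered peptide.

Caspase-9 illustrates the difficulty. Its F404D mutation disrupts the native interface, but an appended motif carrying F404D still fully inhibits the full-length uncleavable enzyme on Apaf-1 apoptosomes. A scrambled motif leaves the same enzyme's activity intact. Relying on the point mutant alone would therefore lead one to discard a real, sequence-dependent effect. The mutant tail may still bind the intact motif, although a separate effect of its charge is also possible.

It has not been established how widely this applies beyond caspase-9. For the plant enzyme, a scramble is the design to begin with, and it must be validated in the assay itself.

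First, change the order of the motif's residues while preserving its composition. Second, attach this sequence at the same terminus and through the same linker as the native motif. Third, prepare the unfused enzyme and both fusions, and bring them to equal concentrations. Fourth, measure their initial rates side by side, using the exact protein form, buffer and any activator intended for the main experiment.

Finally, compare each fusion with the unfused enzyme. This comparison matters most, because rearranging a sequence does not guarantee that it is inert. If the native tail lowers the rate and the scramble does not, inhibition depends on sequence. Repeat the comparison whenever the form, activator or buffer changes. Even within caspase-9, the tail that fails as a control for the full-length uncleavable enzyme serves well for the cleaved one.

A laboratory whose point-mutant tail already passes this test should keep it. The student, who is starting from nothing, should build the scramble first.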